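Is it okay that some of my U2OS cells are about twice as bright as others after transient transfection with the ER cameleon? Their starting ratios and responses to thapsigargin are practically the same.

Yes, that's fine. A twofold spread is modest for a transient transfection, where cells take up different amounts of plasmid, and cancelling out that difference is what the ratio is for. Matching starting ratios and thapsigargin responses are good evidence that expression level isn't distorting your measurement.

Keep both the bright and dim cells in the analysis. Subtract background from each channel before calculating the ratio, and set the exposure so that the brightest cells don't saturate. I'd only exclude cells that are barely above background, have obvious aggregates or abnormal ER, or look unhealthy, using the same criteria across conditions.

If you want something to show a reviewer, plot starting ratio against directly excited YFP intensity for each cell. A flat relationship makes the point. Otherwise, carry on as you are.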